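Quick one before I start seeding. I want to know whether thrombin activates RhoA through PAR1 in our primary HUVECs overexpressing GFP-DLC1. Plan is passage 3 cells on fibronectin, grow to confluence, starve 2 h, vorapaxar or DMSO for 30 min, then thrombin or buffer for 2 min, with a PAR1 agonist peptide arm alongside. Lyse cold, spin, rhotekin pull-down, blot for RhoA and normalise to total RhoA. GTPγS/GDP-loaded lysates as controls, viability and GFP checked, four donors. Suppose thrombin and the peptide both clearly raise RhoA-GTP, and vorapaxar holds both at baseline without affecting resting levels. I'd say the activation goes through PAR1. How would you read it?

DLC1 is the first thing to weigh, since it is a RhoGAP and could suppress RhoA-GTP in the cells or keep driving hydrolysis after lysis. That would matter if you saw no response. In your scenario, though, both agonists give a clear rise, so the assay has enough range. Cold lysis limits hydrolysis, and the loaded lysates show that the pull-down distinguishes the two nucleotide states. If some cells lack GFP-DLC1, they could contribute disproportionately, but your GFP check tells you how mixed the cultures are, and the receptor inference would still hold.

Another possibility is that thrombin acts through a different receptor, such as PAR4, or that the peptide also stimulates PAR2, as SFLLRN can. Either route operating independently of PAR1 should leave a response in the presence of vorapaxar, and you see none. PAR1 could still cooperate with another receptor, but that is compatible with saying the activation goes through PAR1.

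Vorapaxar might also lower the signal by harming cells or generally depressing RhoA. Preserved viability and unchanged resting levels argue against that, although they cannot exclude every off-target effect. Blocking the peptide also shows that the drug is not merely inhibiting thrombin's protease activity. Thirty minutes is a reasonable preincubation, with the complete block indicating adequate occupancy, and two minutes suits the rapid RhoA response. Normalising to total RhoA covers differences in input.

I would read it as you do and go ahead as planned. A selective antagonist abolishes the thrombin response and direct receptor activation reproduces it, so the risk that an independent pathway explains the result is low. I would be confident in saying that thrombin activates RhoA through PAR1 at two minutes in these GFP-DLC1-expressing HUVEC cultures.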